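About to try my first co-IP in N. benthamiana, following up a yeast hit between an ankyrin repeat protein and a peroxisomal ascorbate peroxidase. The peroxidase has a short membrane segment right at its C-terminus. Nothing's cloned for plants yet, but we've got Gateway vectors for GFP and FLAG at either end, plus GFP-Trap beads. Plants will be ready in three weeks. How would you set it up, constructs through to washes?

I'd put GFP on the peroxidase's N-terminus and pull down FLAG-tagged ankyrin protein. Keep the peroxidase full length with its stop codon, because the membrane segment and basic tail target it to peroxisomes, and a C-terminal tag could interfere. That region may also be the binding site, as it is for Arabidopsis AKR2A on APX3.

Clone the ankyrin protein with FLAG at each end and use whichever expresses better. For negative controls, use free GFP and ideally GFP on an unrelated tail-anchored protein. A peroxidase lacking its tail is a useful extra. Start now, as cloning and getting into GV3101 will take most of your three weeks.

- Infiltrate four to five week old plants with each strain at OD600 0.3, plus p19 at 0.1, in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone.
- Harvest at two to three days, first checking for GFP rings or puncta. Heavy overexpression can cluster peroxisomes, so lower the OD if you see big clumps.
- Grind 1 g in liquid nitrogen and add 2 ml of 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol, 1 mM EDTA, 2 mM DTT, 1% PVPP, protease inhibitors and 0.5% NP-40.
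- Rotate for 30 minutes at 4 degrees, spin twice at 16,000 g for 10 minutes, and save some input and pellet.
- Bind to 20 µl of GFP-Trap slurry for one to two hours in the cold.
- Wash four times with 1 ml of buffer containing 0.1% NP-40 and no PVPP, changing tubes for the last wash.
- Elute in SDS sample buffer at 95 degrees for five minutes, then blot for both tags, loading about 1% input.

If the peroxidase stays in the pellet, raise the detergent to 1%. If it comes down without its partner, try 1% digitonin or crosslink the tissue with 1% formaldehyde, since a chaperone-like contact may be brief.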